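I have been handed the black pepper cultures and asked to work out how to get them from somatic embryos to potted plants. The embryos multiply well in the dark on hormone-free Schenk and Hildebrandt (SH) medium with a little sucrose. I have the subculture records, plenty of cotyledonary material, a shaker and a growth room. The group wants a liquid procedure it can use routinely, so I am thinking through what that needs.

First I must change the sugar for conversion to 30 g/L glucose, leaving sucrose out of the hormone-free liquid SH entirely. My reflex would be to raise sucrose to 3%, and the plantlet counts would probably reassure me. But those plantlets tend to be glassy with feeble taproots, and I could expect only about half to establish, even with a spell on charcoal medium. Glucose should give me sturdy, branched roots and very few deaths.

I will shake about 50 mg of embryos in 50 mL at 25°C under 16-hour days, with fresh medium on day 15. Around day 30, well-rooted plantlets can go straight into half sand, half potting soil, under moist clear bags for 15 days. My stocks stay on 1% sucrose, since 3% glucose would suppress multiplication.

The support for this is narrow, so I will carry three flasks of each sugar through hardening and compare conversion multiplied by survival. I will also score root thickness, branching and glassiness. I cannot claim a mechanism, because equal weights give nearly twice the molarity of glucose. Separating osmotic effects would take equimolar controls.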